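When both RNA interference and CRISPR editing of body cells leave fruit flies barely able to move, it is tempting to declare the targeted gene essential. Yet flies that inherit no working copy can be fine. Many insults sicken a fly, and the two methods possibly just cause similar collateral damage.

Protein detection has a comparable trap. Antibodies bought from different companies may all light up one incorrect band on a blot, probably because they were raised against overlapping stretches of the protein. In each case, apparently separate witnesses can be misled in the same way.

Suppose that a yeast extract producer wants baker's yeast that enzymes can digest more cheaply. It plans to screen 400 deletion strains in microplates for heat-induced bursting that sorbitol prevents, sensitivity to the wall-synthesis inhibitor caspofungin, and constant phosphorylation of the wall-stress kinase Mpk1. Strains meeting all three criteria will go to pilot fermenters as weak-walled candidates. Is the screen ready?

The three filters detect one broad symptom, so an impostor that passes one is likely to pass all. Wall stress, like sickness in flies, has several sources. Yeast unable to release glycerol becomes overpressurised and reinforces its wall, yet meets every criterion. The producer could scale up strains that resist digestion.

Before calling any hit weak-walled, time its lysis in water with the wall-digesting preparation Zymolyase 20T at 150 µg/ml, beside the parent and enzyme-free controls. Measure its internal glycerol, and see whether deleting both glycerol synthesis genes, GPD1 and GPD2, cures the symptoms. Advance as wall mutants those that digest quickly, contain normal glycerol and are not cured.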